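It often takes much less to destroy a thing than to destroy every detectable trace of it. Preserve milk in ethanol, then break open the host cells and digest their DNA. You might expect the injured bacteria to lose theirs too, but enough can survive for sequencing. We don't know why.

Or plunge a nematode briefly into water at 95°C. The animal is dead, and its gut changes shape, yet fluorescent proteins tethered to its membranes generally glow on. These cases share a pattern, with no common mechanism implied.

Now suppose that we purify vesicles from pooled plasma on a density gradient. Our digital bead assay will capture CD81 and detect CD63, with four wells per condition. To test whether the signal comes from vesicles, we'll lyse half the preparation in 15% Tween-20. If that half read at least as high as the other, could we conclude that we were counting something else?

Notice the hidden premise, that the signal needs the object whole. When a remnant is sufficient, persistence tells you little about where it came from. Our equivalent of the bacterial DNA or tethered protein is a bit of membrane with both markers aboard. So we could be dismissing real vesicles as contaminants.

And here is something you couldn't deduce from milk or worms. Tween-20 at this strength can push the vesicle signal up nearly threefold, probably by making more bits that qualify. The evidence is modest, but the better negative control is sonication alone. Give a matched aliquot about 20 minutes, keeping it cool, and check times from 0 to 30 minutes on your own instrument. A vesicle signal should level off close to the blank.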